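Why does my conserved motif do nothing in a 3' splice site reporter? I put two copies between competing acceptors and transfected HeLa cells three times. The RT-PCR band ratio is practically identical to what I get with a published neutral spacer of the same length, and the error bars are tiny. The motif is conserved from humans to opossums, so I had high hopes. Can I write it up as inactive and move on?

Not yet. You can write that it is indistinguishable from that spacer and that its activity is unresolved. Both might suppress the intron-proximal acceptor. Spacers selected to avoid exonic enhancers and silencers can still carry intronic elements, and tiny error bars show only precision.

Search the spacer and its cloning junctions for conserved intronic motifs as well as exonic ones, using every member of each family. Then clone six to nine unrelated spacers of equal length, screened likewise, and run everything in triplicate. You need several because some shift splicing without any recognizable motif.

Plot distal / (distal + proximal) for them all. Remove a spacer from the baseline only if it has a motif and moves in the predicted direction, and say that you did. Compare your motif with the average of the rest by t test at p below 0.01, and again with the strongest suppressor left among them.

How often spacers are active is poorly established, but this will show whether yours is. If it suppresses, your motif may too.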